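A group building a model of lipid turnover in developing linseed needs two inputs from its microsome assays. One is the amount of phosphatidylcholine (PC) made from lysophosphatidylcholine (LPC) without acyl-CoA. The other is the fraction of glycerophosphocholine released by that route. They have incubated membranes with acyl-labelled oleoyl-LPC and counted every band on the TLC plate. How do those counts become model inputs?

Microsomes already contain LPC, so any addition both enlarges a pool and is diluted by it.

Measure that pool, E nmol per tube, by TLC and gas chromatography. Safflower's is about 14 nmol/mg protein, but linseed's may differ. The added amount, A, should equal or fall just below E, because a large excess can make free fatty acid the main product instead of PC. Repeat any overdosed assays. Evidence for this shift is thin, so check 0.5, 1, 2 and 5 times E.

If both sources mix and react alike, the specific activity becomes S = stock specific activity × A/(A + E). Using the stock value would roughly halve the calculated amounts.

New PC probably passes label to diacylglycerol, so let T be their combined counts and H the fatty acid counts. Transacylation turns two LPC molecules into one PC and one glycerophosphocholine. Hence PC formed is approximately T/(2S) nmol.

Hydrolysis releases one glycerophosphocholine per fatty acid, giving H/S nmol. Transacylation's fraction is therefore (T/2)/(T/2 + H). Both inputs describe isolated membranes and do not establish flux in seeds.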